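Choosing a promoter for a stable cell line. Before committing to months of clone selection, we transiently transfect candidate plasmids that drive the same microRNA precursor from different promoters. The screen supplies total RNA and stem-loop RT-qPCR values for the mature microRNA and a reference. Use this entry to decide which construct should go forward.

Stem-loop assays can count precursor-encoding plasmid as microRNA, so a weak promoter may win through DNA carryover alone.

1. Treat every preparation with DNase, because carryover can differ between samples.
2. Reverse transcribe mock-treated aliquots alongside. No-RT wells cannot substitute, since most DNA-derived signal needs reverse transcription.
3. Estimate inflation as 2^(ΔCt treated − ΔCt mock), with ΔCt = Ct(target) − Ct(reference), to see which readings were distorted.
4. Process RNA-free plasmid both ways to confirm that digestion works.
5. Rank promoters using treated values only, because the stable line will not retain that load of free plasmid.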